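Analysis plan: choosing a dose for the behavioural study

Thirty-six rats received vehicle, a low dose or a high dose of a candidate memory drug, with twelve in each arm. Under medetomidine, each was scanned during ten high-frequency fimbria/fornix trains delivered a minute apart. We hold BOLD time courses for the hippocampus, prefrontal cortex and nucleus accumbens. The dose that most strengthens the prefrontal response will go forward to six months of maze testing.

Ranking simple arm averages could advance the wrong dose. In about half of such sessions, the first train evokes a prolonged hippocampal response, probably from afterdischarges. Even late in those sessions, hippocampal responses are larger and prefrontal responses can be weaker. An arm with fewer such sessions could therefore win by chance.

1. We will normalize hippocampal traces to their initial baseline, preserving sustained elevations.
2. A blinded analyst will label first responses brief or prolonged, cutting between the two clusters of recovery times. Labels will apply to all regions. If only one pattern appears, we will not split.
3. We will calculate 100 × (signal / baseline − 1) against the 12 seconds before each train, averaging trains five to ten per rat.
4. We will fit prefrontal amplitude ~ dose × state and rank doses within state. If only one class is large enough, the recommendation will cover only that class.

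Dosing could itself change the state and bias this ranking, so the recommendation will include state counts per arm and the comparison using all rats.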